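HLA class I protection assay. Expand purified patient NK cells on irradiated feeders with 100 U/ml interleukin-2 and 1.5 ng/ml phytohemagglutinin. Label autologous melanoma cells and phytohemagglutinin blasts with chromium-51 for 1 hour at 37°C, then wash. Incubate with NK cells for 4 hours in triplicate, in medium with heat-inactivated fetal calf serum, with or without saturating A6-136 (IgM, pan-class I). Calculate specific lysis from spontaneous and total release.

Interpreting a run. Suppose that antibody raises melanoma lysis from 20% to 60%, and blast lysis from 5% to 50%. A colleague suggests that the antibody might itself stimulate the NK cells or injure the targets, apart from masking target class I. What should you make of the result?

Antibody masking assays were established largely on lymphoid targets, and they rely on the antibody covering class I without supplying another route to lysis. The main danger with NK effectors is that an IgG coating the target engages CD16 and triggers antibody-dependent killing. That could easily produce increases this large, but A6-136 is an IgM, which CD16 does not bind. It will also coat class I on the NK cells, but this provides no established strong trigger for killing targets, and any killing of one NK cell by another releases no chromium.

The method also requires that coated targets remain intact. IgM fixes complement efficiently, but the serum is heat-inactivated and the cells are washed. Direct injury would have to release roughly half the releasable label from two quite different cell types within four hours, which is implausible without complement. Targets incubated with antibody alone would confirm this cheaply.

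The targets also behave as the method requires. Autologous blasts are almost fully spared until class I is covered, as expected of activated normal cells facing interleukin-2-expanded NK cells. Melanomas can lose class I, but a tumor lacking it altogether would show little response to masking.

The result therefore supports class I-mediated protection of both targets, with masking raising lysis by 40 points for the melanoma and 45 for the blasts. The colleague's alternatives are unlikely under these conditions. The melanoma retains enough class I to restrain much of the NK attack. Its 20% baseline could reflect partial class I loss or stronger activating ligands, and a pan-class I antibody does not identify the alleles or receptors responsible.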